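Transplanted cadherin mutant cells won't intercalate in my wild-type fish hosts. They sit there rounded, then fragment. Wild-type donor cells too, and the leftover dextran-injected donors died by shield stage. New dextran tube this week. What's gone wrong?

The new dextran is almost certainly the culprit. Your donors died without being transplanted, and wild-type cells fail too, so the grafts are dying and tell you nothing about the cadherin yet.

Most likely the tube contains something toxic, such as free dye or a preservative. Next is a mistake in concentration or solvent, followed by an oversized injection. Check the label against the old one too: you want the same product, typically a 10 kDa fluorescent dextran, without azide.

Before transplanting again, split one wild-type clutch into uninjected, solvent only, old or borrowed dextran, and new dextran at full and quarter strength. Calibrate to about 1 nl in oil and you'll know by shield stage. If only the new dextran kills, replace it. If solvent kills too, remake that and check the needle and volume. If uninjected embryos die, look at the medium and dishes.

Make fresh dextran at about 1 to 2% in 0.2 M KCl, spin it, pass it through a 0.22 µm filter and freeze aliquots. If you're stuck with this lot, several washes in a 3 kDa centrifugal filter can remove small contaminants, or label donors with 50 to 100 pg of membrane GFP mRNA instead.

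Save your mutant clutches until labeled wild-type donors survive gastrulation and their grafts intercalate.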